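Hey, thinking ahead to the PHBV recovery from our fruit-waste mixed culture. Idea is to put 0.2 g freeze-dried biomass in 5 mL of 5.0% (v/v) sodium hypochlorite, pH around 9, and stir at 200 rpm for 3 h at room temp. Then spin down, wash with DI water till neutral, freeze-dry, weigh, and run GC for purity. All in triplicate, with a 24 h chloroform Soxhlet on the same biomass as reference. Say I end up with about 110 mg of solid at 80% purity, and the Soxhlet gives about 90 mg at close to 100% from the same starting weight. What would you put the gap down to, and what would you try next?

I'd first put both results on a polymer basis. The bleach product contains 110 mg × 0.80, or 88 mg of PHBV, against about 90 mg from the Soxhlet. Those are effectively equal, and the remaining 22 mg of impurity accounts for the gap. Starting from roughly 110 mg of non-polymer material, the digestion has removed about four-fifths.

If that reading proved wrong despite tidy triplicates, I'd suspect that both methods had missed polymer, through incomplete extraction in one and loss of fine granules in the other. That would overstate absolute recovery, but it needs two unrelated losses to match, and it wouldn't explain away the impurity. GC on the starting biomass would settle it.

I could also go wrong by simply digesting longer when the oxidant is already spent. If 5% v/v means a twentyfold dilution of commercial stock, 5 mL holds only roughly 15 to 40 mg of hypochlorite, which this biomass could readily consume. If it means 5% active chlorine, there is about 250 mg, and time or poor wetting of the dried clumps is a likelier limit. Checking the spent liquor for active chlorine would tell me which to adjust.

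Finally, neither weighing nor GC sees chain scission. Hypochlorite can shorten PHBV, which wouldn't explain the extra mass but matters when making the treatment harsher.

I'd put the gap down to residual non-PHBV material, mostly undigested cell debris, perhaps with some feed solids or minerals, with polymer recovery at about 98% of the Soxhlet value. Next I'd disperse the biomass thoroughly and try a second short treatment with fresh hypochlorite, or a modestly higher dose, following purity, recovered polymer and molecular weight against the Soxhlet sample. If purity stalls, I'd measure ash and nitrogen before adding more bleach.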